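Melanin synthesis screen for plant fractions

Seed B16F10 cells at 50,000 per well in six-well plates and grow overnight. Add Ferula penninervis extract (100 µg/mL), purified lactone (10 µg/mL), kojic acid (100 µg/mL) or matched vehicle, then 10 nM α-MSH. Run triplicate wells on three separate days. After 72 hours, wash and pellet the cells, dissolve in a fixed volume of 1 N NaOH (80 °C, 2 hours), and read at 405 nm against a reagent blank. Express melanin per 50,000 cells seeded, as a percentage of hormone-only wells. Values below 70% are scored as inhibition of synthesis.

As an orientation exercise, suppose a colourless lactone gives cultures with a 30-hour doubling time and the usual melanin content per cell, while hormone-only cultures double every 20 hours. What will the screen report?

The absorbance reflects the total pigment in the pellet, which is melanin per cell multiplied by the number of cells harvested. Dividing by the 50,000 cells seeded applies the same constant to every well, so it cannot correct for anything the lactone does to growth.

Over 72 hours, hormone-only cultures complete 3.6 doublings and expand about 12.1-fold. Lactone cultures complete 2.4 doublings and expand about 5.3-fold. With equal melanin per cell, the ratio is about 0.44, and the shared overnight growth cancels. Crowding in the well could narrow the gap, but controls would have to stall below roughly 7.5-fold expansion to bring the result above 70%, which contradicts the doubling time you specified.

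The other steps are unlikely to rescue it. Vehicle and α-MSH can affect growth and pigmentation, but both are matched. Washing discards secreted melanin and loose cells, and any extra detachment caused by the lactone would lower the reading further. Hot alkali dissolves other cell material that contributes slightly at 405 nm, but that contribution also scales with cell number. Retained plant pigments could matter for the crude extract, although a washed-out colourless lactone should add little. Kojic acid can behave perfectly as a positive control without exposing the growth effect.

The screen will therefore report about 44% of control and score the lactone as an inhibitor of synthesis, even though melanin content per cell is unchanged. This is a false hit on pigmentation caused by slower proliferation. Count the cells at harvest, or measure protein or DNA in an aliquot taken before the hot alkali step, and normalise to that value. The lactone should then read about 100%, with its growth inhibition reported separately. Measure melanin in the medium as well before attributing any remaining decrease to synthesis.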